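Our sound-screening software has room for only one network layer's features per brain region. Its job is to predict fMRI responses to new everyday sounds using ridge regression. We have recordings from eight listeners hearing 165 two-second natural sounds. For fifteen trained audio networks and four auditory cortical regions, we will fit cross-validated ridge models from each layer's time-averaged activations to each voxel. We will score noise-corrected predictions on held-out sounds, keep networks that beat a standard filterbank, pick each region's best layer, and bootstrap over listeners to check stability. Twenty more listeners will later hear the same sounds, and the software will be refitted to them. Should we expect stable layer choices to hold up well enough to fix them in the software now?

Picking the highest score among many layers favours lucky ones, so the winning score will be slightly optimistic. What matters for the software, though, is how much prediction we lose by choosing the wrong layer. Neighbouring layers carry overlapping information, and noise is most likely to swap their ranks when their true scores are close. Such a swap costs little, while a large gap is unlikely to reverse.

Eight listeners is a small sample, and thousands of voxels do not make it larger. However, every layer is compared within the same people, so differences in overall signal quality mostly cancel. The noise correction also applies the same ceiling to each layer for a given voxel. Bootstrapping over listeners then tests the variation that remains, and would expose a preference resting on one or two people. The twenty newcomers will have their own regression weights fitted, so only the regional preference for a feature set has to transfer, and individual anatomy need not match voxel by voxel.

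Reusing the 165 sounds deserves a thought, because agreement between the two groups would not be an independent test on new audio. But we already score predictions on sounds withheld from fitting, which is the task the software will face. Choosing one layer per region leaves little room to exploit quirks of that many sounds, and our intended inputs are everyday sounds of the same general kind. Time averaging discards fine temporal detail, but the blood oxygen response unfolds over several seconds and already blurs a two-second clip. The same averaging will apply in use, so it introduces no mismatch.

Yes, we should go ahead as planned and fix the layers that prove stable in the bootstrap. We are fairly confident that they will remain at or near the best for the twenty new listeners. An adjacent layer may occasionally edge ahead, but probably by too little to matter to the predictions.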